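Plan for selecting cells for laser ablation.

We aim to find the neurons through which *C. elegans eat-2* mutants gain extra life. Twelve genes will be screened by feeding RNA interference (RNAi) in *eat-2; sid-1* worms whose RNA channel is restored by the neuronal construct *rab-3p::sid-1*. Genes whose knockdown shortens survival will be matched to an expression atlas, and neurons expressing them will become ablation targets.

Target selection will wait for a gut test, because this construct also enables intestinal RNAi in *eat-2; sid-1* worms. We will compare growth from hatching on intestinal *elt-2* RNAi and empty vector in our strain, its unrescued parent and an RNAi-competent strain. Only the last should be stunted. Passing does not guarantee specificity later, so we would then try gut reporter silencing against the parent at screening ages, allowing for autofluorescence and requiring room for further dimming. Until the gut is excluded, hits will be listed as neuronal, intestinal or both, and ablations deferred.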